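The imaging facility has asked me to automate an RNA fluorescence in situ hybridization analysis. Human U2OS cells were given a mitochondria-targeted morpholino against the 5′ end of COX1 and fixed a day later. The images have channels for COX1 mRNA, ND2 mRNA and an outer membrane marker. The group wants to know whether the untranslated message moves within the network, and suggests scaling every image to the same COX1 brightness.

That scaling assumes the amount of message is constant, and it could erase the largest effect. A COX1-blocking morpholino, though unable to cleave, can swiftly remove much of this RNA from cultured human cells. I should anticipate dimmer signal and measure abundance before location. The evidence comes from a single line, and other labs' findings are mixed, so U2OS needs its own test.

First, I'll ask for sister wells to be metabolically labeled under emetine. Reduced COX1 production by three hours would confirm silencing, long before antibody staining fades.

Second, I'll request fixation at 4, 24, 48 and 72 hours, using probes outside the oligo binding sites and identical exposure settings. I'll assess selectivity through 48 hours, since other mitochondrial messages can sag afterward.

Third, I'll outline mitochondria with the membrane marker, so that those with little COX1 signal still count. For each cell I'll divide background-subtracted COX1 intensity by reference intensity, then express that relative to mock treatment. References will include ND2, additional mitochondrial RNAs and a nuclear-encoded RNA. A selective decline should survive every normalization. Parallel wells will show whether mitochondrial DNA is stable.

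Fourth, I'll add a morpholino that anneals some 200 nucleotides into the message and verify that it permits translation. I expect normal RNA signal there, which would argue against binding alone being responsible.

Fifth, I'll image and label cells given thiamphenicol by itself and with the blocker. Fading with the drug alone would favor the idea that abundance depends on translation. Its absence would settle little, because ribosome inhibitors raise, reduce or preserve this RNA in different hands, for reasons still unknown.

Only then will I compare spatial patterns. Purified mitochondria offer no shortcut, as they retain the silenced message. Nor will I assume the next transcript fades like COX1. It will need its own imaging and labeling.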